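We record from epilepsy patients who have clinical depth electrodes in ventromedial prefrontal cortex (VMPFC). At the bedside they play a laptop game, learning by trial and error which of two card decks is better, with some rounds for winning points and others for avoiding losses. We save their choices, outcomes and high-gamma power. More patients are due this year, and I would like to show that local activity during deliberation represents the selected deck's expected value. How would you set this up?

Your game needs to ask patients how sure they are. Confidence increases with the selected deck's value, Qc, and is itself related to VMPFC activity. A regression on Qc alone can therefore absorb a confidence signal, however precise the electrodes are.

1. Present the decks for 1.5–3.5 seconds, wait a jittered interval, and only then show which key selects which deck.
2. Before every outcome, obtain a 50–100% rating that the better deck was selected. Start the slider at a random, logged position. Earlier sessions without ratings cannot settle the question.
3. Make honesty pay. For a few random trials, draw r from 50% to 100%. Ratings at or above r earn a bonus if the choice was right, while lower ratings earn it with probability r.
4. Fit plain Q-learning and alternatives with context-relative outcomes and different learning rates for confirming and disconfirming outcomes. Verify the best against the learning curves, since bad value estimates favour confidence.
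5. Extract power in a prespecified deliberation window. Treat keypress, rating and outcome as separate events, with side, slider displacement and prediction error as their respective predictors.
6. Regress deliberation power on Qc, the other deck's value (Qu) and any context value for the conventional result.
7. Fit the decisive model across win and loss rounds together: power = b0 + b1·z(Qc) + b2·z(confidence) + error. Compute z-scores within patient and run, so that b1 and b2 are comparable, and orthogonalise neither predictor. Mix both round types within runs.
8. Average coefficients over anatomically selected contacts within each patient. Test each against zero, then compare them with a paired t-test.
9. Check how strongly the predictors correlate, repeat within round types, and test |Qc − Qu| and the preceding rating as further predictors of confidence.

Only a surviving b1 supports value coding beyond confidence. Whether the two signals coexist is unsettled, and rating may change the computation, which you can probe by comparing the conventional effect with your unrated sessions.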